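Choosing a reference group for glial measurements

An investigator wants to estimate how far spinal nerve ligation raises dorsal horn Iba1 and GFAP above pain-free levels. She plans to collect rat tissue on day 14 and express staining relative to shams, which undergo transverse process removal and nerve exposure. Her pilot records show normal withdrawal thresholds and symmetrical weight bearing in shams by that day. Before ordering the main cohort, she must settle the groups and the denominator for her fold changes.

Most people would simply divide by the sham mean. However, threshold tests record only whether a paw withdraws. Day-14 shams can have normal thresholds and weight bearing yet overreact to painful forces, so the denominator needs checking.

1. Include age-matched naive rats. Test both hind paws in all groups before surgery and on day 14.
2. Apply ascending plantar filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Continue beyond withdrawal, noting passive lifting.
3. Score 0 for no response, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting. Average by filament.
4. Interpolate linearly to find the threshold, where the mean reaches 1.2.
5. Integrate max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Keep the limits and force scale fixed across sessions.
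6. Subtract the preoperative area from the endpoint area. Set negative values to zero, but inspect signed differences too, because flooring inflates even naive means.
7. Compare operated-side scores with naive scores using Kruskal-Wallis and Dunn's tests across the three groups. Ligated rats should score high, and opposite paws should show no excess. Report thresholds and dynamic weight bearing separately.

Accept shams as recovered only if the confidence interval for the sham-naive difference excludes a meaningful excess, judged from naive test-retest variability. Otherwise, treat them as surgical controls or consider a four-week endpoint. Collect naive tissue regardless. Residual surgical effects might shrink glial fold changes, although this is unproven.

The evidence is limited to young male Wistar rats, and other laboratories' results are mixed, so verify the effect in your own preparation. Small cohorts may miss it, scars compromise blinding, and the procedure does not assess spontaneous or wound-site pain.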